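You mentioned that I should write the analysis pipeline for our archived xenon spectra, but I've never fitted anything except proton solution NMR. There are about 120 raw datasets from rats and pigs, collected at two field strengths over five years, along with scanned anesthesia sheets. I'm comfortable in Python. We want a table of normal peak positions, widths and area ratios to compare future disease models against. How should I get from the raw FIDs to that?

I would fit the complex FIDs directly in the time domain, using lmfit or SciPy. Unlike solution NMR peaks, the dissolved xenon lines are broad and overlapping, so phasing and integrating is unreliable. Develop the method on about ten good datasets spanning both species and fields.

1. Build an inventory of animal, date, field, dwell time, acquisition delay, TR, flip angle, pulse shape and transmit frequency. Transcribe anesthetic, inspired oxygen, saturation, any blood gases and temperature by hand, and define normal before seeing the fits.
2. Convert everything to one format, checking the frequency sign and any digital filter delay. For Bruker or Varian files, nmrglue helps.
3. Drop the initial transient and average FIDs from the same breathing phase. Use line broadening only for display.
4. Fit amplitude, frequency, width and phase for each peak. Start with Lorentzians at 0 ppm for gas, 197 for membrane and about 211 for rat RBCs. The RBC shift depends on species and oxygenation, so take the pig starting value from your best spectra, with bounds comfortably wider than 207 to 211. Try a Voigt membrane line if residuals show structure, then keep one model within each comparison.
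5. Reference shifts to the alveolar gas peak and report widths in Hz and ppm. Time-domain amplitude is proportional to peak area, so it gives your ratios directly.
6. Test on simulated FIDs with realistic noise, then run the archive and inspect every fit. Flag large uncertainties and parameters at their bounds. For weak spectra, fix widths from comparable good data and omit them from the width statistics.
7. Tabulate mean, standard deviation and animal count by species, field and inspired oxygen, counting each animal once per row. Plot against date to catch hardware or protocol changes.

The main trap is pooling ratios across protocols. RBC-to-membrane depends on TR, flip angle and excitation profile, and ratios to gas also need the gas flip angle. Where those differ, report separate rows, prioritizing the protocol your disease studies will use.

Keep oxygen levels separate even when saturation reads 100%. The pig RBC shift falls as oxygenation rises, opposite to humans, and appears to keep falling past saturation, by roughly 2 ppm from 40% to 100% oxygen. Membrane stays put, so check each species by plotting RBC-membrane separation against arterial oxygen pressure, or inspired oxygen if that is all you have.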